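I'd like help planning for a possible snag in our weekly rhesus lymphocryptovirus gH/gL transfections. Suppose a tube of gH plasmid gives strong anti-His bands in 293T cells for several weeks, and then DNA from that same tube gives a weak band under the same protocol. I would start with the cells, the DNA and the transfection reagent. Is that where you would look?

Yes. The version of this gene deserves attention when you are ordering it or when a construct is weak from the outset. RefSeq NC_006146.1 and the clone PX501811 encode different residues near position 614, and the RefSeq form is reported to express far less protein. In your case, the strong and weak bands would come from one tube. Whichever version it holds, that cannot account for the drop.

Begin by blotting a saved good lysate beside the weak one, with a total protein stain. If both are now faint, check transfer, antibody and substrate. If only the new sample is faint, look at cell viability, density, passage number and mycoplasma status. Measure the concentrations of the gH and gL plasmids, and run them on a gel to look for degradation.

Then repeat the transfection with healthy low-passage cells, fresh reagent and a GFP well to show delivery. Keep your construct, and replace whichever material those controls identify.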